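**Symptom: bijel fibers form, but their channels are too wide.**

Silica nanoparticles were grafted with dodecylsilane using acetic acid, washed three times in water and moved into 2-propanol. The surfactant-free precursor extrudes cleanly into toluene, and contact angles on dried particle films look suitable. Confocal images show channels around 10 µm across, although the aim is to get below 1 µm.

**Likely cause:** Three washes leave the silica near pH 3, and the resulting low charge carries over into alcohol.

**Fix:** While the particles are still in water, add 0.1 M NaOH until the meter reads pH 7–8. Avoid overshooting, because silica dissolves above pH 10. Centrifuge and redisperse in 2-propanol twice, then recast. With suitable grafting, expect roughly tenfold finer channels.

Contact angles barely register this change, and the idea that charge hinders adsorption predicts the wrong direction. The mechanism is unproven, so confirm the improvement from fiber center to edge.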